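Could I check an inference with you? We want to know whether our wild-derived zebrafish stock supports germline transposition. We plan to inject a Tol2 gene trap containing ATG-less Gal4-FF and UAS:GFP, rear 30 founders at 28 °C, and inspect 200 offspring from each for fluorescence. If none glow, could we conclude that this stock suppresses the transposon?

You would be counting one process through a second, which has been turned down on purpose. When an indicator has little strength to spare, an event that happened faintly looks just like one that never happened.

Your event is insertion, and your indicator is an attenuated activator. With no ATG, it exists only as a fusion, in whatever amount the trapped gene provides, which is probably too little activity to light the reporter. Such a vector can yield no lines from a small screen in ordinary zebrafish. You could therefore blame your stock for something that the construct would have done anyway.

Use Gal4-VP16 for this assay. Gal4-FF is meant to avoid its toxicity, but that toxicity has not been evident in fusion traps, though experience is limited to one backbone. Before rearing anything, inject your present vector alongside the VP16 version into a standard strain, using 25 pg of plasmid with and without 25 pg of transposase mRNA. Photograph them at three days with one exposure, and drop yours if it is dimmer. Then run the VP16 trap in both stocks, so that a blank in yours can be judged against a working control.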